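Anyone sequencing tuberculosis cultures might assume that alkaline extraction is useless, since alkali unzips DNA and the library enzyme needs paired strands. Yet some alkaline extracts, once precipitated and cleaned, sequence about as well as conventional ones. Why enough DNA survives or pairs up again is unknown.

A protein chemist might similarly expect collagenase to wipe out collagen IV's signal in mass spectrometry. It remains prominent, probably thanks to resistant end domains. In both cases, knowing what a treatment attacks leads people to underestimate what it leaves.

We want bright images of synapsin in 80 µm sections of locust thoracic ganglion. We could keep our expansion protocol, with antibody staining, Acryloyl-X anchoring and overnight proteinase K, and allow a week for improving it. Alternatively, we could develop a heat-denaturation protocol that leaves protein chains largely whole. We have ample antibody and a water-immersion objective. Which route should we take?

The attraction of switching rests on the belief that a treatment leaves nothing detectable, although small, protected pieces often persist.

| Case | Treatment | What may remain | Readout |
|---|---|---|---|
| Cultures | Alkali | Usable DNA | Sequencing |
| Membranes | Collagenase | End domains | Mass spectrometry |
| Ganglia | Proteinase K | Anchored epitopes or primary fragments | Antibody binding |

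The match is one of pattern, but it suggests that switching could mean abandoning a workable method. One difference matters: the remnants in a gel need new label to show up.

Try the existing protocol first, with a second staining round after digestion. This can substantially brighten honeybee brain, though locust ganglia need their own test. Remove the protease with PBS, repeat the primary at its original strength, wash, and apply secondary at 1:250. Allow two days at 4 °C for each, then wash and expand. At matched settings and depths, restained gels should outshine once-stained ones, while no-primary controls stay dark. If they don't, consider switching.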